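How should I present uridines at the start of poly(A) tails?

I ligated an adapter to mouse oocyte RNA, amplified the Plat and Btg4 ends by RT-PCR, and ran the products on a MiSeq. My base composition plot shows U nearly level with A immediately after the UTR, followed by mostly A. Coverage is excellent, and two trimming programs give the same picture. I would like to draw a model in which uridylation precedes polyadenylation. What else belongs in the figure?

Reads from one library all carry that library's biases, however many you collect. With ligation-PCR amplicons, first-position U can look roughly ten times as common as it does by another method. Your two trimming programs saw the same reads, so their agreement cannot exclude this. The panel you most need comes from a different library preparation.

First, inspect your RT primer. If it ends in several thymidines, it prefers A-ended RNA and cannot fairly count tails that end in U or contain only U.

Second, merge your pairs and take everything between the UTR and adapter, checking against the genome that no templated bases remain. Plot the number of U calls at each position divided by the number of tails extending that far.

Third, and most important, measure Plat and Btg4 at the same oocyte stage without adapter-anchored, gene-specific PCR. Ribodepleted RNA-seq is an inexpensive option, especially if suitable data already exist. A few dozen reads crossing each junction will tell you whether U is near half or only a few percent. Direct RNA sequencing avoids amplification if you can collect enough material, although scattered U may reflect homopolymer errors. Sanger clones test your sequencing and pipeline but retain the ligation and PCR biases.

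Fourth, show counts by transcript and method, and answer three separate questions. Are non-A bases present? How common are they? Where are they? Finding some mixed tails does not confirm a junction peak.

Finally, if the peak replicates, check that individual reads contain U followed by A before drawing your model. If it fails or you cannot test it, omit the model and describe an amplicon observation that may be technical. Check any length trends separately on a gel, as sequencing tends to underestimate length.

The discrepancy is thinly studied, with no established cause or correction factor. Your uridines could be real, and the second method is how you find out.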